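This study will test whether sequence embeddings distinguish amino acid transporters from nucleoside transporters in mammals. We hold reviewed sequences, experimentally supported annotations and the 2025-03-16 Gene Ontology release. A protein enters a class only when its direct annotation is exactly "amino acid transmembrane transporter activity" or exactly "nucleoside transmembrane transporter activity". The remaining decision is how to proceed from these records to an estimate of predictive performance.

Build the two classes as specified and proceed to ordinary cross-validation. Each label is a curator's statement that the protein has the very activity we want to predict.

Extra work on the ontology is needed when a class inherits proteins from descendant terms. A wrong is_a link can then admit correctly annotated proteins that do something else, as happens in this release with glutamate-gated ion channels under amino acid transporters. Our rule uses exact matches to direct annotations. It follows no links between terms, so there is no branch to prune.

We will exclude annotations carrying the NOT qualifier, merge duplicate records and set aside proteins that qualify for both classes. Close homologues will stay in the same fold. Scaling and a regularized logistic regression will be fitted on training folds only, and we will report balanced accuracy with its spread across folds. The report will give class sizes and note that transporters annotated only to more specific terms fall outside this sample.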